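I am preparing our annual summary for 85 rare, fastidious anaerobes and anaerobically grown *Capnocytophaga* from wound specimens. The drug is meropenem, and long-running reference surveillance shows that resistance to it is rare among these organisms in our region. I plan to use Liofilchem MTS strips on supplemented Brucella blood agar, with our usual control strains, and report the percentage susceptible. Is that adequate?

Yes. Strips cause trouble in this group when the drug is penicillin: they miss about half the resistance that agar dilution finds, so susceptible results need retesting. You are testing meropenem where resistance is already known to be rare. Carbapenem strips agree well in category with agar dilution on susceptible isolates, which will be nearly all of yours. That agreement would not by itself validate them for hunting resistant strains, but it suits your summary. Run the strips with your controls and report the percentage, naming the method.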